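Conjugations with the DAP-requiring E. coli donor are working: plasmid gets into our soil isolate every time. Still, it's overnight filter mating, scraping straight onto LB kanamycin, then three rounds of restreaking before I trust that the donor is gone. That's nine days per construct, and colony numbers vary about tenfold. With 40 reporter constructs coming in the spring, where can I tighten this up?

The restreaking is your biggest saving. The donor can't grow without DAP, so washing plus one purification streak should get you to four or five days.

1. Standardise the input. Harvest both partners at a consistent growth stage, wash away antibiotic and mix at a fixed OD ratio, starting at 1:1. This should reduce the variation, which matters little if you only need a few clones.

2. Replace filters with 10 to 20 µl spots on dry LB with 0.3 mM DAP. Try four to six hours alongside overnight once, and keep the shorter mating if it gives enough colonies.

3. Resuspend and wash each spot, then plate neat, 1:10 and 1:100 on kanamycin without DAP. Direct scraping carries over DAP and a mass of cells that lets donors linger.

4. Streak two or three isolated colonies once, then use colony PCR for the reporter and an E. coli marker absent from your isolate, such as uidA. Freeze the clean clones, and restreak only those with donor signal.

Validate this on two constructs beside your current method, plating the final cultures on kanamycin with DAP to reveal surviving donors. Then run batches of 12 to 20, with donor-only and recipient-only controls. Agar in 24-well plates keeps neighbouring matings from mixing.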